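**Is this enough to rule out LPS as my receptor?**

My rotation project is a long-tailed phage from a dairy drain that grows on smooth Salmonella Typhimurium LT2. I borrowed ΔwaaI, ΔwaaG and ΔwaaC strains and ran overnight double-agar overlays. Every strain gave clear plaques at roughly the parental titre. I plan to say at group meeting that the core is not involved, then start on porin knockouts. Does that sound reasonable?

**Best answer**

Not yet. Those deletions also remove O-antigen, which can uncover a protein route unavailable on LT2. They could all plaque even if wild-type infection requires a core sugar.

Test ΔwaaB, which drops a branch galactose while retaining O-antigen, and confirm its ladder by silver staining. Measure adsorption on all strains, sensitive ones included, as 1 − (supernatant titre / cell-free control titre), because plaques can conceal poor binding. Resistance in ΔwaaB, reversed by complementation, shows that the normal route needs that galactose. Sensitivity leaves the other core sugars unresolved.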